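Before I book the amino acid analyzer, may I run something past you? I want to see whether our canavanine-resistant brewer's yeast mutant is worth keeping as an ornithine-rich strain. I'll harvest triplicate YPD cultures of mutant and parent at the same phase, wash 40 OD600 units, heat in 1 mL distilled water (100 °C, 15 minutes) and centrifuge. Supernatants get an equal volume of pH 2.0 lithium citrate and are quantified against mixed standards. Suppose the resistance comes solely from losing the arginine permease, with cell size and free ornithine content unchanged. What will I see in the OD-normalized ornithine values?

Let's follow the ornithine from the culture to the peak. We start with equal content per cell and equal cell size, so 40 OD600 units gives us the same amount from each strain. Washing removes the YPD amino acids, while the cellular ornithine, much of it vacuolar, stays inside. Boiling then breaks both the plasma and vacuolar membranes. Ornithine is very soluble and survives this treatment, and although a little stays in the wet pellet, losing the Can1 permease gives us no reason to expect that fraction to change.

Could we make ornithine along the way? Arginase converts arginine to ornithine, and the parent might hold more arginine because it imports it better. As the cells warm, vacuolar arginine could briefly meet cytosolic arginase. To create a false difference, we would need both substantially different arginine pools and appreciable conversion before the enzyme dies. One millilitre heats through in roughly a minute or two, so the window is short and the effect is probably small. We just keep the washed pellets cold and put them straight into the heat.

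Next, the lithium citrate dilutes both extracts twofold and acidifies them for loading. Could another amino acid be counted as ornithine? Lysine elutes nearby, but a physiological lithium programme normally separates the two, and arginine, the pool most likely to change, comes well afterwards. The mixed standard will show us that separation. Finally, we divide both results by the same 40 OD units.

We should therefore see essentially the same OD-normalized ornithine in mutant and parent, with a ratio near one within culture-to-culture scatter. Canavanine resistance through lost uptake will not masquerade as ornithine enrichment. The analyzer run is a fair test, and that result would give us no reason to keep the mutant as an ornithine-rich strain.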